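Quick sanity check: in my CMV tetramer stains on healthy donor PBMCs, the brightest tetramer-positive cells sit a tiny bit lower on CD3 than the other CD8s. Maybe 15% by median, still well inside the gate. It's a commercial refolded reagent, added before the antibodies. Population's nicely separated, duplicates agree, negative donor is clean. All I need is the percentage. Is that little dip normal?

Yes, that's normal. Tetramer bound to the TCR can partly hinder anti-CD3 binding and trigger a little TCR/CD3 internalisation, especially when it goes on first. The brightest cells have bound the most, so they show the dip most clearly.

A 15% drop that stays well inside the gate won't affect your percentage, and the clear separation, matching duplicates and clean negative donor all support the result. Keep the CD3 gate generous enough to include those cells, use the same staining order and conditions across donors, and report tetramer-positive cells as a percentage of live, single CD3+ CD8+ cells. There's no need to change or repeat anything.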